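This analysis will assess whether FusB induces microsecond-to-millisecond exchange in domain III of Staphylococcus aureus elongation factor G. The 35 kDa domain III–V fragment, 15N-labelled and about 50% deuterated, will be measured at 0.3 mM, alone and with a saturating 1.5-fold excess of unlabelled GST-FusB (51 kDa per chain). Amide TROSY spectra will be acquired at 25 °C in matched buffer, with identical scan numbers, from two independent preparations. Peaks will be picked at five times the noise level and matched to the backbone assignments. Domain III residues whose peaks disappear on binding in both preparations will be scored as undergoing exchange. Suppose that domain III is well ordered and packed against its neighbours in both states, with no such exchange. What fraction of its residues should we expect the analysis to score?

We should expect the analysis to score most of domain III, possibly nearly all of it, even though no exchange is present. The exact fraction will depend on the starting signal-to-noise ratio.

The cause is the size of the complex. GST forms a stable dimer, so GST-FusB is a 102 kDa species with two binding sites. Adding one or two EF-G fragments gives particles of about 137 or 172 kDa, compared with 35 kDa for the free fragment. As a rough estimate, the rotational correlation time will rise from 20 ns to 70–100 ns. Flexibility in the GST linker may soften this increase, but a well-packed domain III will tumble with the rest of the bound fragment.

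TROSY cannot compensate adequately at 50% deuteration, because the remaining protons, along with those of the unlabelled partner, still relax the amides efficiently. Lines will broaden in both dimensions and more magnetisation will be lost during transfers, reducing peak heights by roughly tenfold or more. With identical scan numbers, a peak that began at 30–50 times the noise would fall to or below the threshold. Survivors will mostly come from flexible termini and loops. The loss will recur in both preparations, so replication offers no protection.

Disappearance will therefore not be read as evidence of exchange. Ordered residues in domains IV and V should vanish to a similar extent, which would point to overall tumbling as the cause. To answer the question, we will cleave and remove GST, giving a complex of about 60 kDa, and use a perdeuterated fragment with more scans. Selective loss in domain III relative to domains IV and V would then suggest exchange, which we would test directly by relaxation dispersion, using methyl labels if the amides remain too weak.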